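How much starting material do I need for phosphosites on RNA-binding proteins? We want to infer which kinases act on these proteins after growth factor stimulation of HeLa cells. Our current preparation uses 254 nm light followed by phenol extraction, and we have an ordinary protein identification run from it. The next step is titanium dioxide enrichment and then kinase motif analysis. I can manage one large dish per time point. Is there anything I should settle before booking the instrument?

Settle the crosslinker, because it matters most here. Phosphopeptide enrichment keeps a tiny share of its input, and UV gives you little to begin with. Your motif analysis would mostly reflect abundant, easily crosslinked proteins. Gentle formaldehyde treatment yields considerably more protein per dish.

Use 0.1% in PBS for 10 minutes at room temperature, stopping with 125 mM glycine for 5 minutes. Purify the interphase over three rounds of TRIzol and chloroform. After methanol precipitation, resuspend in 1% SDS buffer and heat to 95 °C for 20 minutes. Let it cool and digest with RNase A/T1 overnight. A last extraction puts your proteins in the organic phase, ready for precipitation, trypsin and titanium dioxide.

This was checked with only a handful of HEK293T markers, so determine your own input requirement. Run matched fractions from formaldehyde, UV, no-crosslink and no-RNase samples. Look for hnRNP C that depends on digestion and for no histone H3 or actin. Check phosphopeptide recovery too.

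Drop glycoproteins before inferring kinases, and return to UV when you need to show that a substrate binds RNA directly.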